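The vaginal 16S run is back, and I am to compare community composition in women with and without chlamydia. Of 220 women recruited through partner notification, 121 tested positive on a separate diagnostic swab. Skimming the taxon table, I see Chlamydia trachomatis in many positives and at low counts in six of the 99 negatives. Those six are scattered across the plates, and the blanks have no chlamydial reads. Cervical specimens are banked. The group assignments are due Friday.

My reflex is to zero those six counts, since the diagnostic has the lower detection limit. But that limit says nothing about whether its swab picked up organisms.

How many misses should I expect? With prevalence p, sensitivity Se and specificity Sp, the infected fraction of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp]. Using 0.55, 0.95 and 1, I get about 6%. Varying sensitivity from 98% to 90% gives 2% to 11%. Six women is unremarkable, and most are probably infected.

I'll have their banked specimens extracted separately and tested by replicate C. trachomatis qPCR. Support for a high confirmation rate is still slim, so blanks and some women negative on both assays go on the plate too. If those women come up positive about as often, I can't trust the confirmation.

Otherwise, each confirmed woman joins the infected group, and I'll save her old label for a sensitivity analysis. All 121 diagnostic positives stay put, since 16S often misses infection. Friday's assignments will be provisional until the qPCR is done.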